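Seeing only loose specks of bacteria in a squid, one might label the strain poor at clumping. Yet a symbiont rich in the signal c-di-GMP forms large aggregates when plainly labelled, and small ones when carrying a sensor for that signal, possibly through heavy reporter expression. A measuring aid can erase the behaviour being sought.

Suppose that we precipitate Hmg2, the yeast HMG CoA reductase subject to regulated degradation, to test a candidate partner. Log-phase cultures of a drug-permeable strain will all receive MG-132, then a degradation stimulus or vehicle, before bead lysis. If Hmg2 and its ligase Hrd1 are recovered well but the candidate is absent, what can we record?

As in the squid, this absence would come from live cells carrying something added for the assay's sake, which may itself suppress the behaviour. The inhibitor matches the sensor, and binding matches clumping, so "does not bind" could be false.

Good controls don't exclude this. In human fibroblasts, sparse evidence indicates that MG-132 protects reductase and enhances Insig-1 association while weakening UBIAD1 association. Whether yeast does likewise needs testing.

1. Record "not detected with proteasome inhibitor".
2. Blot bait and partners across an inhibitor-free time course, and select a short stimulus that leaves usable Hmg2.
3. Grow more cells if bait is limiting.
4. Run stimulus and vehicle together, each with and without MG-132.
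5. Compare background-subtracted candidate signal divided by precipitated Hmg2 before ruling the candidate out.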